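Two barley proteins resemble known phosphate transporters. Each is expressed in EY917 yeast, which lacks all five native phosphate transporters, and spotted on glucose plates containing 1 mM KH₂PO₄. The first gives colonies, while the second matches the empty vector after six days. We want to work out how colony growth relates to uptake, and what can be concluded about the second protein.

Suppose visible growth requires a phosphorus supply above T, and the candidate delivers u. Every u below T then looks like zero. Add a basal supply b that permits limited growth, and the comparison becomes b + u against b, so a small u can show.

Glycerol-3-phosphate at 1 mM provides b. Preculture with it, wash, starve of phosphorus for four hours, and spot on matched phosphate series with and without it. Since u requires phosphate, any advantage over the empty vector should fade at zero phosphate. Few proteins have been tested this way, so confirm by radiolabeled uptake.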